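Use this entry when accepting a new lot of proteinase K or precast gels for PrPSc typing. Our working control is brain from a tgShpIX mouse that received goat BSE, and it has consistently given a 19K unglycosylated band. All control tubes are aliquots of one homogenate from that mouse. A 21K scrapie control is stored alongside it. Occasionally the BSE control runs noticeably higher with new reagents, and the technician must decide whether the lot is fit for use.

Treat a shifted control as a technical fault. Different tgShpIX mice given the same BSE isolate can truly differ, with a minority producing 21K. When brains from separate recipients are being compared, a high band therefore need not mean an error, and strain identity rests on transmission efficiency across lines together with individual blots. These tubes all contain the same brain, so variation between recipients cannot explain a change.

1. Thaw a fresh tube of each control, check the labels and mix well. This removes repeated thawing and uneven sampling as likely explanations.

2. Split each control and process the portions with the old and new lots, changing only one reagent at a time. Any difference can then be assigned to that reagent.

3. Hold tissue amount, buffer pH, enzyme concentration, temperature and digestion time at their validated values. Incomplete digestion or altered pH can leave larger fragments.

4. Load size markers and both controls on every gel, with enzyme comparisons in adjacent lanes. Distortion across a gel can imitate a small size shift.

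5. Probe with the usual core antibody and take an unsaturated image, because overloaded bands are difficult to position.

6. Accept the lot if digestion is complete, the BSE control matches its established position and the two controls remain clearly separated. Routine typing depends on resolving that gap of about 2 kDa.

7. If only the new lot fails, repeat once and reject it if the failure recurs. If both lots fail, examine buffers, heating block and tube identity, since the fault lies in something they share.

8. Record lot numbers and images, and hold results from any failed run until it has been repeated. No further mouse work is needed. When this stock runs out, type the replacement brain before adopting it, because it will come from a different animal.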